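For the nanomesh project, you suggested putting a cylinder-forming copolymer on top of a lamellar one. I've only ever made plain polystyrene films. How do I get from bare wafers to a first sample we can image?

I'd use PS-b-PMMA for both layers, and lock the first with alumina before adding the second, since spinning from toluene can otherwise redissolve it. The spinning is much like polystyrene. Allow two or three days, and treat these settings as starting points.

- Get a lamellar grade of about 75 kg/mol, a cylinder grade of about 67 kg/mol with 30% PMMA, and a hydroxyl-terminated random copolymer with about 60% styrene. The last makes a neutral brush so the lamellae stand up.
- Clean the silicon in oxygen plasma. Spin the brush from 1 wt% toluene, bake at 240 °C for 10 minutes under nitrogen, and rinse in toluene. Expect a few nanometers to remain.
- Spin the lamellar polymer from 1 wt% toluene at about 3000 rpm, aiming for 25 to 35 nm. Anneal at 230 to 240 °C for 5 to 10 minutes under nitrogen. Check for a fingerprint pattern by AFM before continuing.
- Infiltrate the PMMA with alumina in an ALD tool at 85 °C, using about four cycles of trimethylaluminum and water, each held for 100 seconds and thoroughly purged. Have the tool owner set this up, as the precursor is pyrophoric.
- Confirm that a spare survives a toluene rinse, then spin and anneal the cylinder layer similarly. Try several thicknesses from 25 to 45 nm, because a mesh of crossing lines needs cylinders lying flat.
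- Infiltrate again, remove the polymer with a few minutes of gentle oxygen plasma, and image the alumina by SEM at 2 to 5 kV, from above and tilted.

Carry about eight chips through, including each polymer alone, so you can recognize each layer. Missing fingerprints usually point to the brush, while dots on top mean standing cylinders, so adjust that layer's thickness. Expect local patches of mesh at first, since the lower pattern influences the upper one.

Blade coating can leave the annealed first layer largely intact without locking. Try 1 to 3 wt% in toluene, 15 to 35 mm/s and a 50 µm gap, aiming for 75 to 200 nm total and checking that thicknesses roughly add. Quench chips after about 5, 60, 300 and 1200 seconds at 250 °C and check cross-sections. The layers order before they mix, so expect cylinders standing on lamellae first, then hybrids that may not be the mesh you want.

Without ALD, you can also float the second film on from a water-soluble release layer, though it wrinkles easily and the layers can merge if annealed together.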